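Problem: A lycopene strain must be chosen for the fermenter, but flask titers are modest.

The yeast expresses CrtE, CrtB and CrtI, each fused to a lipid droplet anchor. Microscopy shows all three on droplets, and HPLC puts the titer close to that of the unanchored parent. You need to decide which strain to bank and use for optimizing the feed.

Possible cause: Anchored proteins appear to compete for droplet surface. CrtE and CrtB may be displacing CrtI, whose oily substrate, phytoene, gives it the best reason to be there. Banking now could commit you to a strain well below a single fusion.

Remedy: Compare the parent with three strains carrying one anchor each, leaving the other enzymes cytosolic. Use CrtI facing the cytosol, CrtI facing inward, and CrtE facing the cytosol. Do not point CrtE inward, because its substrates are water-soluble.

Confirm localization by microscopy, then treat gentle lysates with proteinase K and blot. Exposed cargo should disappear, while inward cargo should survive.

Combine only fusions that beat the parent, and bank a combination only if it also beats the best single fusion. If it falls short, blot each protein alone and co-anchored. Reduced abundance suggests competition, especially if oleic acid restores some titer.

Limits: Laboratories disagree on whether sharing droplets costs yield, and cases are few. Run your existing strain alongside the new ones before starting feed optimization.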